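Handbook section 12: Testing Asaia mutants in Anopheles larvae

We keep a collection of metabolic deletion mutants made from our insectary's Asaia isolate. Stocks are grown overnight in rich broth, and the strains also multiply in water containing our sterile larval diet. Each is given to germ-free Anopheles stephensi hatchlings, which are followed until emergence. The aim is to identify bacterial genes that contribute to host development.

1. Pilot the parent at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL with germ-free controls. Our default of 10³ rests on limited evidence from E. coli in Aedes, so it needs checking here.
2. Screen every mutant at the lowest reliable dose, on identical rations. This step matters most. Generous inoculation seems fair to slow growers, but it can hide defects completely, probably because larvae digest the broth-grown cells.
3. Wash and serially dilute cultures to limit carryover. Add a volume equal to target density times final volume divided by stock density, and plate to confirm delivery.
4. Include a 10⁸ CFU/mL comparison, because rescue there is consistent with compensation by bacterial biomass. Success at that dose alone never clears a gene.
5. Count bacteria in water over time and in washed larvae through the fourth instar. This distinguishes scarce bacteria from poor metabolic support.
6. Score emergence, timing, stalling and pupal deaths. Complement mutants that impair development despite normal counts, to confirm the gene. Retest those with low counts at intermediate doses, since their failure is ambiguous.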